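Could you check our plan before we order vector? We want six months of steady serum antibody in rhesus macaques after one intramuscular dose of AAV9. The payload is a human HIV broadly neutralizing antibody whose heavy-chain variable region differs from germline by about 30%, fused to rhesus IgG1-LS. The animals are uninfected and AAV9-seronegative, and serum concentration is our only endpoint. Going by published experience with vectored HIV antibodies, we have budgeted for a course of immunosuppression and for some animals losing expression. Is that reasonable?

Yes, go ahead. Failure rates from HIV antibodies can overstate the risk when they are applied to a lightly mutated mouse antibody, which deserves a first trial as a plain rhesus chimera without drugs. Your payload, however, is itself an HIV antibody about 30% from germline. Heavy mutation correlates with anti-drug antibodies, so that published experience is the right guide. Your endpoint also does not require unperturbed lymphocytes. Agree on the regimen with your veterinarian, keep the allowance for lost expression, and measure serum antibody and anti-drug antibodies together, including after the drugs stop.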